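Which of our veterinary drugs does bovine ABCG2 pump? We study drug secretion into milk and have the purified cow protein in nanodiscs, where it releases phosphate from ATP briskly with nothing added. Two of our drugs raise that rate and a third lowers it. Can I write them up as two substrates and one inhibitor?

**Best answer:** Your signal averages empty and drug-carrying pumps, so it drops whenever carrying is slower. Nanodiscs can accelerate empty pumps enough to reverse a substrate's effect. Topotecan stimulates human ABCG2 in liposomes but slows it in discs, probably by delaying closure. Smaller estrone-3-sulfate stimulates in both, so a brisk baseline is no ceiling.

Your third drug could therefore be transported too. The evidence is narrow and may not extend to cattle, so titrate all three in proteoliposomes, compare absolute rates, and measure ATP-dependent uptake before labeling them.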